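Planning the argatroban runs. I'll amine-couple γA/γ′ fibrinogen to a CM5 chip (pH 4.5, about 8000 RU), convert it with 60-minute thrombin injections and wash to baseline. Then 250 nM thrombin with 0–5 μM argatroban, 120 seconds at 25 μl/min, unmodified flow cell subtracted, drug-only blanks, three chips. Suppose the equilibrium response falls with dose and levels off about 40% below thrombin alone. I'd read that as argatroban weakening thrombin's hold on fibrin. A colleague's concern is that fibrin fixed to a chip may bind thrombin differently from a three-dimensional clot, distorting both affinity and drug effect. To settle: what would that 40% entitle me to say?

I could say that argatroban partially weakens thrombin's binding to immobilised γA/γ′ fibrin, leaving about 40% less bound at 250 nM thrombin.

The chip would have to create the drug effect for my colleague's concern to overturn that. Tethered fibrin lacks a clot's fibre structure, so absolute affinity may differ. But thrombin docks on local sites, in the E region through exosite 1 and on the γ′ chain through exosite 2, and neither requires a three-dimensional network. Every dose also meets the same surface, while the drug acts on thrombin in solution. The reading stands, although the percentage in a clot need not be exactly 40.

Argatroban has only about 1.4% of thrombin's mass, and the blanks remove its own signal. With an inhibition constant of tens of nanomolar, 5 μM should saturate the active site, so the plateau means that drug-bound thrombin still binds, but less well. That fits linkage between the active site and the exosites. To express it as a change in Kd, I would titrate thrombin with and without saturating drug.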